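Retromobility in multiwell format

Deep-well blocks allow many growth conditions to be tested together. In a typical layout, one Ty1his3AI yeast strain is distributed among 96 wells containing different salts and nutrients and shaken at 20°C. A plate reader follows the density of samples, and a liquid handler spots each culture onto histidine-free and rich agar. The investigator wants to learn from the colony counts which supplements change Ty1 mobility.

His+ frequency is not a permanent tally of events. It declines as cells double during regrowth, even at 30°C, and early stationary cultures can yield apparent rates about sixfold below exponential ones. Saturating the whole block can therefore hide a supplement's effect. Instead, seed wells at 5,000 cells/mL, sample each condition as it reaches the same mid-exponential density, such as 10⁷ cells/mL, and spot immediately. Verify matching doublings with log2(final viable density / initial viable density). Because the bias may vary between backgrounds, confirm hits at a second density.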